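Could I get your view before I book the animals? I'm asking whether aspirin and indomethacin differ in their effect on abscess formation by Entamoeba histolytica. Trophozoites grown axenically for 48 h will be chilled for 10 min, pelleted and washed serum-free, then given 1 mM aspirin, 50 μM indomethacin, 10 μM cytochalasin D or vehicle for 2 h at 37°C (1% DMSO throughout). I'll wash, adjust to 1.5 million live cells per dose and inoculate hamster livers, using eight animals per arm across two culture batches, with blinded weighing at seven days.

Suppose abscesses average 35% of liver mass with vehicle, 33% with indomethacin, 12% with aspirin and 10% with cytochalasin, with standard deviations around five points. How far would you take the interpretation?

With eight animals per arm and standard deviations of five, a difference between arms has a standard error of about 2.5 points. The 21-point gap between aspirin and indomethacin is therefore convincing, while indomethacin's two points against vehicle are within noise.

Could aspirin just have killed the amoebae? You're matching live cells after treatment, so the arms start with equal viable doses. DMSO and chilling are shared, and washing leaves too little drug to treat the hamster, which places the effect on the parasite. Cytochalasin shows that disrupting actin beforehand can shrink lesions, though a similar value doesn't mean aspirin acts that way. Aspirin also acetylates proteins covalently, whereas indomethacin binds reversibly, so the comparison applies to a washed-out pretreatment at these concentrations.

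I'd book the animals and include culture batch in the analysis. With those numbers, you could say that the two pretreatments clearly differ: 1 mM aspirin reduces the abscess burden the trophozoites produce by about two thirds, while 50 μM indomethacin has no detectable effect.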